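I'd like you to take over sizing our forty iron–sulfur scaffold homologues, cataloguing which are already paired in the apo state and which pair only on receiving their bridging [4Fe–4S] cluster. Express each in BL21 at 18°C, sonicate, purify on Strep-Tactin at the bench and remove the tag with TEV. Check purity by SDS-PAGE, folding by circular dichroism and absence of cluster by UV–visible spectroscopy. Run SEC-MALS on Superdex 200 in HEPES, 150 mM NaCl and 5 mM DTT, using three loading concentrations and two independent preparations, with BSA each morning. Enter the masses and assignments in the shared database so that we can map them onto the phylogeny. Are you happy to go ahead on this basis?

The catalogue depends on whether a protein without a cluster really has an empty binding site. Bench purification will probably destroy most exposed [4Fe–4S] clusters, and UV–visible spectroscopy should reveal substantial survivors. The freed cysteines could form intersubunit disulfides, but fresh 5 mM DTT makes that a minor concern. MALS avoids mistaking elongated monomers for dimers, tag removal excludes pairing through the tag, and three loadings should expose many weak associations.

What worries me is that these proteins have a metal-binding site shared between subunits. Cysteines positioned to hold a bridging cluster can also form a tetrahedral site for zinc, picked up in E. coli or from buffers. Zinc has no visible absorbance and can bind four thiolates tightly enough to survive purification and DTT. A zinc-bridged dimer would look pure, folded and cluster-free, and give the same convincing mass in both preparations. We would record it as paired in the apo state even if the empty protein were monomeric. Because zinc affinity may itself follow ancestry, the error could produce a persuasive pattern on your tree.

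There is also a gap in the other category. Finding an apo monomer does not show that it pairs on receiving a cluster, since a divergent homologue might bind one within a single chain or fail to bind one at all.

I am happy to take this on with two changes. First, I would measure zinc and iron in the dimer fractions by ICP-MS, looking for roughly one metal per dimer, and resize any metal-bearing protein after chelation under reducing conditions, confirming that the metal has gone and the fold remains. Second, I would enter monomers as having untested cluster-dependent pairing until anaerobic reconstitution demonstrates it. I cannot predict how many homologues will carry zinc, but I am fairly sure the risk warrants checking before assignments are shared.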